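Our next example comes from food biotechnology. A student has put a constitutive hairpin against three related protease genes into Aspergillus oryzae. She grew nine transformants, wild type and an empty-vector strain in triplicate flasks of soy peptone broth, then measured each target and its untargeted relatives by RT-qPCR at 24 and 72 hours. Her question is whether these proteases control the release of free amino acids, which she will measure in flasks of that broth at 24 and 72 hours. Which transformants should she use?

The usual choice is whichever lines show the best knockdown in culture, and its weakness is that knockdown need not carry over to other conditions. Move a fungus from a flask into a host, or even onto another substrate, and a silenced gene may recover or overshoot wild type, although the hairpin's promoter is constitutive.

So ask where her phenotype will be scored. It will be in soy peptone broth, at the very times she sampled. Her screen already describes the conditions that matter, and she can go ahead and pick from it.

For each gene, she subtracts the mean Cq of stable references from the target Cq. She then subtracts the corresponding wild-type difference for that hour, giving ΔΔCq. If her assays roughly double their product each cycle, the fraction remaining is 2^(−ΔΔCq). As always, the primers should lie outside the hairpin fragments.

She keeps several independent lines in which each of the three transcripts is low and growth is normal. When she measures amino acids, she rechecks expression, assays total protease activity and looks for agreement among lines. She needs no screen in any other setting.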